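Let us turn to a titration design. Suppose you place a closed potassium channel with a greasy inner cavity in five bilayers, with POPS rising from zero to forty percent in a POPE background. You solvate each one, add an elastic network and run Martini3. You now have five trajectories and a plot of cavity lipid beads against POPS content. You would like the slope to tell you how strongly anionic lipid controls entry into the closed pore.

How much lipid enters a cavity depends on whether water occupies it. A hydrophobic pore that empties in atomistic simulations can remain filled in Martini3, perhaps because the network stops its walls from rearranging. All five of your points could therefore describe the wrong state, and adding more concentrations would never reveal that. Without the water, the curve may rise and go flat.

So you run the titration twice, once wet and once dry, with everything else matched.

To make the dry series, take out the cavity water and centre a sphere on a ring of pore-lining backbone beads. Water alone feels V = ½k(R − r)² when its distance r from the centre is below R, and nothing beyond. For BK, 1.1 nm is a suitable radius. For your channel, adjust R and k in short runs until only the cavity is dry.

In GROMACS, that is a spherical flat-bottomed position restraint with a negative radius, with every water's reference position at the centre. The sphere won't follow your protein, so restrain the backbone at about 1 kJ/mol/nm² in both series and check the alignment.

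Give each condition tens of microseconds, using independent builds for error bars. Count water, heads, tails and distinct lipids in one consistent pore volume. Multiply beads by roughly four to compare with atomistic waters or heavy atoms. Block in BK means something like twenty or more tail atoms, so a couple of headgroups won't qualify.

Then report two slopes. Provisionally, the wet one describes an intermediate and the dry one the fully closed channel. Keep your pure POPE point, because any argument about charge needs it.

The support for this comes from a single channel with little replication, so measure hydration with your own network. And remember that imposed drying tells you neither how often the pore dewets nor how the protein rearranges.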